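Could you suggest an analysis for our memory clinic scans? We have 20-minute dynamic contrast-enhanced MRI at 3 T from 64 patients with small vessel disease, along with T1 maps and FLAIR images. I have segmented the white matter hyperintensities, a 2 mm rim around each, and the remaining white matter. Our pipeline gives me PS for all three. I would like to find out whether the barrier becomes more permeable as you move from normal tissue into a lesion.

Compare your regions twice, with and without plasma volume (vp) as a covariate, and publish both answers. Your PS is a Patlak slope, which grows with vessel surface as well as permeability, so a gradient alone would be ambiguous.

First discard lesion voxels with T1 above 4000 ms, since fluid contamination can inflate PS. Take the slope and the intercept, vp, from each region's mean curve. Tabulate both, because groups have reached opposite conclusions about lesion and rim vp, and yours could go either way. On a scatterplot of PS against vp, check for shared ranges, linearity and comparable slopes.

Next, use `mmrm(PS ~ region + us(region | id), data = d)`, followed by the same call with `+ vp`. Give confidence intervals for every contrast and for the vp effect.

A gradient that remains supports higher permeability without establishing it. One that flattens is still compatible with leakier vessels. Hyperintensities can have fewer, broader vessels, whose plasma volume overstates their surface, so the adjustment may remove too much.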